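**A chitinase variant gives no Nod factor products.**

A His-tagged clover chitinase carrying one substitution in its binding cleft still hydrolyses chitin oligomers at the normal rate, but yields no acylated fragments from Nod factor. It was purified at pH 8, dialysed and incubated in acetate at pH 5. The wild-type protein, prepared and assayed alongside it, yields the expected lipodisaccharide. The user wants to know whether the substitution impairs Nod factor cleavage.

**Diagnosis.** The substitution is the likely cause. Routine conditions can mask Nod factor hydrolysis, which matters when chitin digestion is the only evidence that an enzyme works. In that case, one would extract at pH 7.5, add glycerol and neutralise straight away, and test the undialysed protein fresh at pH 7. Here the wild type makes lipodisaccharide after identical treatment. The purification, buffer, substrate and detection therefore all support this reaction, and there is no reason to replace them.

**Action.** Continue with the existing protocol. Verify the construct, and check on a gel against BSA that both proteins are intact and supplied in equal amounts. Repeat the comparison with three separate preparations of each, including an empty-vector control, because activity varies considerably between batches. Measure the wild-type rate below 25% conversion, and express the variant's detection limit as a fraction of that rate.

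**Reporting.** State that the substitution lowers Nod factor cleavage below detection at pH 5 while preserving chitin oligomer hydrolysis.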